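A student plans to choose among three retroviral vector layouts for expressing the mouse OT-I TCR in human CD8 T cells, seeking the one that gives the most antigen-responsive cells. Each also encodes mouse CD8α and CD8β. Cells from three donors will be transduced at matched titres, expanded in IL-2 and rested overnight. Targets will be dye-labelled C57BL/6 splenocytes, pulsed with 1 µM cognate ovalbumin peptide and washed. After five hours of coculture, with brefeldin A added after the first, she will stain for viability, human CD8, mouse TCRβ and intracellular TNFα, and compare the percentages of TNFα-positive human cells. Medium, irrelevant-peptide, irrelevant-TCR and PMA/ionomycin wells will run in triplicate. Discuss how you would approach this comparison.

Moving OT-I into human cells first raises the question of whether it can still recognise its target. It needs ovalbumin peptide on H-2Kb, which C57BL/6 splenocytes supply, and it benefits strongly from a CD8 coreceptor that binds that molecule. Human CD8 does this poorly, but every vector supplies both mouse chains. Mouse TCR constant regions assemble well with human CD3, and expanded T cells need little costimulation to make TNFα.

Background could arise from human cells reacting to mouse antigens or from lingering activation after IL-2. The overnight rest should reduce the latter, and the medium, irrelevant-peptide and irrelevant-TCR wells would expose both. The splenocytes include T cells bearing mouse TCRβ, but the dye and human CD8 stain distinguish them from the responders.

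Strong stimulation will internalise the TCR, so gating on mouse TCRβ could discard the best responders. Her denominator is human cells, which avoids that problem, and the unstimulated wells will show receptor expression. This denominator also lets differences in expression and chain pairing contribute to the result. At matched titres, those differences are part of what makes one layout better.

Pulsing with 1 µM peptide is probably saturating and could conceal differences in sensitivity. However, she wants the largest responsive fraction, for which a strong stimulus is appropriate. Some TNFα will escape during the first hour, but production should continue through the four hours in brefeldin A, leaving ample signal. PMA/ionomycin will show whether any culture is generally poor at making it.

I see little risk that these features would distort the ranking she needs, and I am fairly confident in the design. I would go ahead as planned and choose the layout giving the highest antigen-specific TNFα-positive percentage across donors.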